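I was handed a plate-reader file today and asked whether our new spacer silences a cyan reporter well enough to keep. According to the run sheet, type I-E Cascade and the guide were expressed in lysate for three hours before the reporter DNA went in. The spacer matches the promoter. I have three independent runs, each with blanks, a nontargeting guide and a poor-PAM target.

If I rushed, I could credit the spacer for dimness caused by aging lysate, so I need the matched controls. Does the head start matter otherwise? With type III-A Csm it can erase repression, and I would want simultaneous addition and early transcript targets. But this is Cascade, whose repression benefits from pre-expression, so I can use these runs. I will calculate endpoint (targeting − blank)/(nontargeting − blank), apply Welch's t-test across runs, and keep the spacer if it represses clearly more than the poor-PAM control.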